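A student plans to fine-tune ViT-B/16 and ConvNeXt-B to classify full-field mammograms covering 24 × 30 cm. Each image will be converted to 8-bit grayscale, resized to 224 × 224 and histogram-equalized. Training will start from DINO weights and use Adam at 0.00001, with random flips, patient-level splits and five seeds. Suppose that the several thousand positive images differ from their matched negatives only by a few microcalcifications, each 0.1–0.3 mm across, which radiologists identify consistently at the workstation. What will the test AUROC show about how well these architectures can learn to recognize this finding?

I'll follow one calcification from the detector to the score. At acquisition, with pixels of roughly 0.05–0.1 mm, it is a bright speck a few pixels wide, which a radiologist can magnify at the workstation. Conversion to 8 bits coarsens its contrast but probably leaves it visible.

Resizing then maps 24 × 30 cm onto 224 × 224 pixels, each covering about 1.1 × 1.3 mm, or 1.4 mm². A speck 0.1–0.3 mm across covers about 0.008–0.07 mm², only 0.5–5% of that. If it originally stood roughly 20 gray levels above its surroundings, averaging leaves about 0.1 to 1 level. Rounding removes much of this, and the remainder sits among normal tissue variations many times larger. Its sharp edge and shape are gone. Resizing without antialiasing would instead miss most specks altogether. Histogram equalization comes afterwards and stretches the tissue texture along with any residue, so it recovers nothing.

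Could the networks still find a trace? A large, dense cluster might survive as a bright patch, and an associated mass certainly could, but these positives differ only by a few tiny specks. Several thousand examples and DINO weights cannot restore detail that never reaches the input. Even 512 pixels would leave each pixel about half a millimetre wide, larger than the calcifications.

I expect a test AUROC near 0.5 for both architectures, consistently across seeds. That would reflect the loss during preprocessing and say essentially nothing about their ability to learn this finding, while a high score would make me look for an acquisition or labelling shortcut. The student should keep near-native resolution and adequate bit depth, training on 224-pixel tiles with lesion annotations or pooling tiles under the image label. Viewing a few known positives after preprocessing will show the loss before any training is run.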